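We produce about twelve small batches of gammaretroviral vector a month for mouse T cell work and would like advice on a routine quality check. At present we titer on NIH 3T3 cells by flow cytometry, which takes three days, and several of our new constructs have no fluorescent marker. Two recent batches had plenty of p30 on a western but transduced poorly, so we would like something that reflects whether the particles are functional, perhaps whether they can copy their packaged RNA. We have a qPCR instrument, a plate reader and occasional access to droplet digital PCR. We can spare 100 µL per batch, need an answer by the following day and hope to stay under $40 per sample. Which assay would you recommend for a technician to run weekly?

I'd run an overnight transduction with qPCR for late vector DNA, which tests entry and reverse transcription without a marker, typically within your budget.

1. Treat 50 µL with Benzonase for 30 to 60 minutes at 37 °C to remove plasmid.
2. Add 2 and 20 µL to duplicate 3T3 wells with 8 µg/mL polybrene. Include a frozen, titered reference and a heat-inactivated control.
3. Wash and extract DNA at 16 to 20 hours.
4. Amplify the packaging region, normalize to a mouse gene and report against the reference. Check primers on untransduced cells, which carry endogenous MLVs.

Unintegrated DNA counts too, so set pass limits against several flow-titered batches, including your two failures. Cell-free endogenous reverse transcription is faster, but misses envelope defects.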